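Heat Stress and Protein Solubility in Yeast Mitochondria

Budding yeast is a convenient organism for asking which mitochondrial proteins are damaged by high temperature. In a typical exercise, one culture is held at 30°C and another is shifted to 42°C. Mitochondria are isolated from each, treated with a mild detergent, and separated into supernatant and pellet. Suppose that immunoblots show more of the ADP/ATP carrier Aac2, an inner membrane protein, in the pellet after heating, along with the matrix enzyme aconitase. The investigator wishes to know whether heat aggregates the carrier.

Sonicate half of each detergent lysate before centrifugation, and compare it with the untreated half. This can reverse the interpretation, because gentle extraction leaves readily dispersed material in the pellet alongside resistant aggregates. Proteins embedded in membranes are particularly open to misreading, and neither reproducibility nor good solubility at 30°C tells the two kinds of material apart.

To prepare the lysates, suspend mitochondria at about 1 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside. Leave them on ice for 30 minutes, withdraw an input sample, and halve the remainder. Apply eight 5-second pulses to one half, on ice, without letting it heat or foam. Sediment both halves at 20,000 × g for 15 minutes at 4°C and retain the supernatants. After two PBS washes, dissolve each pellet by an hour of vigorous mixing in buffered 8 M urea with 1% SDS, using the volume of lysate from which it came. Sonication at this late stage cannot replace the earlier treatment, as the separation is already complete.

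Blot equal volumes and compute the insoluble share, P/(P + S), where P and S are the pellet and supernatant signals. Their sum should match the input. Record overall carrier abundance as a separate quantity.

The approach rests on limited evidence from a few proteins, so its settings must be checked in yeast. A known heat-aggregating protein should stay in the heated pellet, while a matrix protein that remains soluble and an unaffected membrane protein should be extracted. Aconitase, Sod2 and porin are reasonable candidates. Add pulses until the carrier's share reaches a plateau with these controls holding.

A heat-dependent excess that persists is evidence of aggregation. One that disperses while the known aggregate remains is reported as detergent-insoluble but sonication-sensitive. Dispersal does not establish native folding, and the unsonicated value remains useful if fragile assemblies are of interest.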